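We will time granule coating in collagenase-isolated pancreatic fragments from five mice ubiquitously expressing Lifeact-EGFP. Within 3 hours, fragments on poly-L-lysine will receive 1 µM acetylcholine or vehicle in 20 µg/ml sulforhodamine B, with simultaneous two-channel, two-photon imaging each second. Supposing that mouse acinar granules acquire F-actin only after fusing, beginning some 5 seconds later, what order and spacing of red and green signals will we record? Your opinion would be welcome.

Sulforhodamine B stays outside cells and fills the acinar lumen, so a granule turns red only when its fusion pore opens. Dye enters a granule about 1 µm wide within roughly a second. Lifeact-EGFP is already in the cytoplasm and binds and releases filaments on a subsecond timescale, so it reports new F-actin with little lag.

The green cortex already lining the lumen could suggest an early coat, but it is present in the preceding frames and can be subtracted. A new coat also outlines the granule where it extends into the dimmer cytoplasm. Because the channels are acquired together, there is no timing offset between them.

You should therefore record red first, appearing abruptly as a round spot beside the lumen, followed about 5 seconds, or five frames, later by a green rim that brightens over the following seconds. Individual delays will scatter, and sampling and the onset threshold may shift them by a frame or two, too little to obscure the order. Vehicle-treated fragments should show few such events.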